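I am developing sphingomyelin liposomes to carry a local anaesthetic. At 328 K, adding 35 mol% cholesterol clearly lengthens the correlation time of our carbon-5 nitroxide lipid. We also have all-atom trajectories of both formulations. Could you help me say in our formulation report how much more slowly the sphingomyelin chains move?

Your measured time belongs to the nitroxide. In simulated fluid DPPC, cholesterol can slow such labels twofold while host segments become more ordered without slowing appreciably. Reports conflict, and sphingomyelin may differ, so test your own trajectories.

For each formulation, cross the two C–H vectors at acyl carbon 5, normalise, and compute that axis's P2 autocorrelation. Fit two exponentials plus a constant. Report the constant's square root as order and the amplitude-weighted mean decay time separately. Avoid deriving time from order with a fixed-diffusion cone model, which can predict a false acceleration.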